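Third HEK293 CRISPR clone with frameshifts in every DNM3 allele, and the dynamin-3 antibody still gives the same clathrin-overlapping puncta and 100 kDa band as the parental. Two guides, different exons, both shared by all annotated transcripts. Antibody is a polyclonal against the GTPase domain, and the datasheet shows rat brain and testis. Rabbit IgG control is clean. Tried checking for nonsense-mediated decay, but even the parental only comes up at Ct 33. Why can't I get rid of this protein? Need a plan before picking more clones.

Your knockouts are probably fine, and the antibody is most likely seeing dynamin-2. The GTPase domain is highly conserved among the three dynamins, all run near 100 kDa, and dynamin-2 is abundant at clathrin-coated pits in HEK293. A Ct of 33 suggests there was little dynamin-3 to lose. Neither clean IgG nor bands in brain and testis establish isoform specificity.

Stop picking clones and do this instead:

1. Knock down DNM2 in the parental line and one clone, using 10 to 20 nM siRNA and a non-targeting control. Blot and stain at 72 hours, confirming depletion with a dynamin-2-specific antibody. If the band and puncta fade, you have your answer. Include a combined DNM1 and DNM2 knockdown, since dynamin-1 may contribute.
2. Check whether DNM3 is meaningfully expressed. Run a second, exon-spanning primer pair with a no-RT control and human brain cDNA, measuring DNM1 and DNM2 alongside. Strong amplification from brain with a late Ct in HEK293 rules out a poor assay.
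3. If you need protein detection, get an antibody against the more divergent C-terminal proline-rich region. Test it and your current antibody on cells expressing each tagged dynamin separately. A specific antibody may well show nothing in the parental line.

Residual protein from exon skipping or downstream initiation is a distant second, because guides in different exons are unlikely to both leave a band of unchanged size and intensity. Pursue it only if the signal survives a good double knockdown, in which case immunoprecipitation and mass spectrometry for isoform-specific peptides will identify it.

If DNM3 is essentially off, even perfect HEK293 knockouts will tell you little about its function. Freeze the clones and move to cells that express it, such as iPSC-derived neurons, or express tagged dynamin-3 at low levels if you mainly want its localization.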